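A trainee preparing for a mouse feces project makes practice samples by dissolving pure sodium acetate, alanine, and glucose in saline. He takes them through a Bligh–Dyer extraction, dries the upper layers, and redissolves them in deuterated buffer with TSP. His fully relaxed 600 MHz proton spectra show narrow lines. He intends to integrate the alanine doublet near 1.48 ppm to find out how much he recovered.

**1. How does the area in an integration window arise?**

It is the sum of the metabolite's signal and anything lying underneath. In extracts of real feces, broad signal at 1–5 ppm, probably from surviving macromolecules, can inflate that sum even when lines are narrow. The remedy there is ultrafiltration, or local-minimum subtraction matched to ultrafiltered portions.

**2. Does the trainee need either treatment?**

No, he does not. He made his samples from pure small molecules and saline, so there were never any macromolecules to carry over. Routine phasing, ordinary baseline adjustment, and direct integration are appropriate. Extra treatment would offer no benefit and could cost him some real signal.

**3. How should he calculate recovery?**

The doublet represents three protons and TSP represents nine. He multiplies the alanine-to-TSP area ratio by three and then by the TSP concentration. Multiplying by the reconstitution volume gives the amount recovered, which he divides by the starting amount. A shortfall can be read in the usual way, as material lost during preparation.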